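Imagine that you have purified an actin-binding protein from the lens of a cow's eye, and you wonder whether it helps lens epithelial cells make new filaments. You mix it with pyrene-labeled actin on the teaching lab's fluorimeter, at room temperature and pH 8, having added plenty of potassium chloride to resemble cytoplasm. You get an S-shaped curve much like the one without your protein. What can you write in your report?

That curve arises because pyrene glows more brightly when its actin joins a filament. The lag reflects the slow formation of nuclei, and the slope reflects how many ends are growing and how fast. Your buffer influences all of this. Salt can loosen a regulator's electrostatic grip, while warmth and lower pH help actin assemble. You supplied the cell's salt without its warmth or pH, so you cannot yet call the protein inactive.

Activated talin and vinculin illustrate the danger. Moderate salt silences their nucleation in cool, alkaline buffer, yet they work well in somewhat more salt when it is warm and neutral. We know this only for mutants of that pair, and we cannot say how the credit divides between temperature and pH. Your protein needs its own test.

So change all three together. A reasonable mammalian starting point is 37 °C, pH 7.0 and 100 mM KCl, refined with values for your tissue. Include 1 mM MgCl₂, 1 mM DTT and 0.2 mM each of EGTA and ATP. Use MOPS adjusted at the running temperature, warm the mixture beforehand and check the liquid itself with a thermometer.

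Try about 2 µM actin by itself, reducing it until you can see a lag. Next add your protein at several low micromolar concentrations, testing any partner both separately and together with it. Divide the steepest slope of each curve by that of plain actin in the same buffer.

Now do it again at 25 mM KCl, pH 7.8 and 20 °C, to ask whether the preparation has any activity when electrostatic binding is favored. If both answers are no, investigate damage or autoinhibition. If the warm answer is yes, climb toward 150 mM KCl to find where it stops.

To call the effect nucleation, count filaments by TIRF. To detect capping, follow growth from about 100 pM spectrin-actin seeds. And before you write about living lenses, see whether the effect survives profilin.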